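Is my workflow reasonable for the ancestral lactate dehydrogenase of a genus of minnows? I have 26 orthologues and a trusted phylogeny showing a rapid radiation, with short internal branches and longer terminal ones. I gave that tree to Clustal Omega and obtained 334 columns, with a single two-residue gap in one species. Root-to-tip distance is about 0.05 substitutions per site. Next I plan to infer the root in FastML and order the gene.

Your root-to-tip distance of 0.05, with just one short gap, settles this. These sequences are so similar that there is almost no doubt about which residues belong together, and any standard aligner should give you essentially the same columns.

Aligner choice becomes serious when a tree shaped like yours reaches about one substitution per site and indels approach one per twenty substitutions. Homologous residues then get split into separate columns, which probably become spurious ancestral residues. In such families, giving Clustal Omega or PAGAN the correct guide tree can worsen the root even while improving other nodes, and MAFFT L-INS-i or E-INS-i is the better starting point. Your family has a twentieth of that depth and hardly any gaps to misplace. A rapid radiation alone does not create the difficulty.

Keep your alignment. Run marginal reconstruction in FastML on the untrimmed columns, using your trusted tree and likelihood-based indel inference. Look over the posterior probabilities for ambiguous residues, as you would for any ancestor, and then order the gene.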